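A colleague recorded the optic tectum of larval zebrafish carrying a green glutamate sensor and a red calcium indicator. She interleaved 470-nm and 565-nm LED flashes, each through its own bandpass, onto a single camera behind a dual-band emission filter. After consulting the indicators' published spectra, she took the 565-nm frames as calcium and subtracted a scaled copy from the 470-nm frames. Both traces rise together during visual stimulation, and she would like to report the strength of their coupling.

The analysis assumes that the 565-nm lamp delivers only yellow-green light. If it is phosphor-converted, it also emits near 425 nm, where its bandpass may no longer block. That violet light excites the glutamate sensor, whose emission reaches the camera through the green band. The calcium trace would then be diluted and share fluctuations with the glutamate trace. I would ask for the following before accepting a coupling value.

First, overlay each LED's complete spectrum on its filter's transmission, including wavelengths far from the passband. Unless the excitation optics are verified to reject violet, install a 450-nm longpass after the 565-nm LED.

Second, and most important, image a larva expressing only the green sensor with that longpass in and out. Dimming beyond the filter's normal loss demonstrates a leak, and the affected recordings need repeating. There is no established size for this effect, partly because many sensors respond weakly to their ligand under violet light.

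Third, calibrate both directions with purified green protein, red protein and a buffer blank at several powers and exposures. Calculate E = power × exposure and R = E(off-peak)/E(on-peak), where on-peak means the protein's intended LED. At each R, fit blank-subtracted off-peak against on-peak fluorescence. The slope is C, which she should read at her recording settings.

Fourth, check that green into red is now very small. Red into green will persist, typically at several percent, because blue light excites red indicators directly.

Fifth, calculate F470 − C(red) × F565 on intensities, and only then take ΔF/F. The subtraction adds noise and neglects hemoglobin absorption, so she can omit it if the green signal dwarfs the contamination.

Finally, inspect cross-correlations for several values of C. A negative notch at zero lag suggests too much subtraction, but zero correlation is no target, since glutamate and calcium should covary. A glutamate-insensitive sensor can test any doubtful result.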